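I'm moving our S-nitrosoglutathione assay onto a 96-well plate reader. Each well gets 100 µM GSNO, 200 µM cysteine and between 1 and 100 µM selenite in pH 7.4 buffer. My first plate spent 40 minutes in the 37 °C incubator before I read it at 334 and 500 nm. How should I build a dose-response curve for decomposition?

Switch to kinetic mode and rerun, starting few enough wells to read each every 30 seconds. Measure GSNO before adding selenite and then cysteine.

From roughly 10 µM selenite upward, GSNO can vanish within minutes before secondary products restore much of the signal, even after A500 subtraction. Your 40-minute plate could therefore make the fastest doses look weak.

Using A334 − A500, calculate each well's extent as 1 − A_min/A_start, a lower bound wherever the trace rebounds. Scan to confirm that the 334 nm band disappears, and plot the half-time of the decline against dose.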